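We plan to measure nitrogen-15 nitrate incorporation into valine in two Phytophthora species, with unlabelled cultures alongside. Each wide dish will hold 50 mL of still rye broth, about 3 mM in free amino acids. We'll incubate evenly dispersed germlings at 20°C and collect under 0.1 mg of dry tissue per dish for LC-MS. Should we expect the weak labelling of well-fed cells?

Most people would worry about natural isotopes mimicking weak labelling, but your unlabelled cultures let you subtract those.

The broth is never renewed, and an unnoticed shortage can change what cells appear able to do. Retinal cells, for instance, lose their nitric oxide response to red light in buffer without fuel. In your system, trouble requires enough tissue to drain the medium. Mats can take half its amino acids by 20% coverage, then grow on past exhaustion, when Phytophthora draws far more heavily on nitrate.

Your dishes, though, each contain 150 µmol of amino acids, or at least 2 mg of nitrogen. The germlings will hold about 0.01 mg at most, so they cannot deplete it. Expect weak labelling, harvest as planned, and read the values as those of fed cells.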